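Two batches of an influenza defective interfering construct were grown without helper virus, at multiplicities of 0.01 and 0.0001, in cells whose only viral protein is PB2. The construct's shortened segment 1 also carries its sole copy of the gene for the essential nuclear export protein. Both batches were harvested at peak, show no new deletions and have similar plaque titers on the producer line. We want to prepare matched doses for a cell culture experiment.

Begin with what a plaque requires: every essential function must come from the cell or the particle. If cells replace everything a defective segment provides, particles lacking it can multiply at low multiplicity and inflate the titer. Here, however, that segment provides the nuclear export protein, which the cells do not make. Particles without it cannot spread, so each plaque implies its presence. Plaque titer therefore counts segment-bearing infectious units in both batches. Match doses as usual, with volume equal to the desired plaque-forming units divided by the titer.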